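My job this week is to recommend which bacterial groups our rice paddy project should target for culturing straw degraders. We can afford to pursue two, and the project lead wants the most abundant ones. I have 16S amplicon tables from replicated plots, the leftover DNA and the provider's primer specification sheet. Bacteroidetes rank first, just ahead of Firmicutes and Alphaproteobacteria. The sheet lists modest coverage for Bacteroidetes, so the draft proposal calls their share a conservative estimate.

The recommendation rests on that ranking, and I can't justify the word "conservative". Coverage counts database matches, while reads reflect amplification relative to the other templates in our soil. If our Bacteroidetes amplify better than average, their lead could be inflated, with the runners-up pushed down as a result.

Before committing the budget, I'll run qPCR on the leftover extracts for all three groups and total bacteria, ideally with two total assays. I'll use plasmid standards and check efficiencies and melting curves. Group copies divided by total copies gives the qPCR share. I'll then divide read share by qPCR share, look for departures on either side of 1 beyond replicate scatter, and see whether the ranking survives.

I'll also rescore the primers with both plain mismatch counts and weighted scores, as plain counts may fit the reads better. The evidence for that is slim, and a real loss from 3′ mismatches remains possible, so I won't rescale anything by coverage.

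If qPCR changes the top two, I'll check with shotgun sequencing, since qPCR has its own biases. Then I'll name the targets.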